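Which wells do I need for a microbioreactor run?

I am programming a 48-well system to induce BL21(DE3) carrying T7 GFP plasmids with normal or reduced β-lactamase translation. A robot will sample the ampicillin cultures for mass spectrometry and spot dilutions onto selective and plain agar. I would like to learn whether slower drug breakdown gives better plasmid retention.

Give both plasmids induced wells without ampicillin too. In LB batch cultures making GFP from pET15b, reduced β-lactamase slows drug breakdown, yet improves retention equally with no drug. Mass spectrometry therefore cannot identify the cause, and the extra wells will check your format.

Calculate retention as selective over plain counts, on agar that kills empty cells but fully recovers each plasmid's carriers. Compare reduced minus normal between the two media over time. Credit selection with a contribution if that gap narrows without ampicillin. If it stays similar, report a benefit independent of selection in those wells.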